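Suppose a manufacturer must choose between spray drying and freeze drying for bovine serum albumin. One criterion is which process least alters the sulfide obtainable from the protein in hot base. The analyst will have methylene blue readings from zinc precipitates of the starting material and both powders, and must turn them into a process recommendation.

A sound choice depends on recovering enough signal to see a difference. Adding ascorbate to promote release is counterproductive: at 0.45 M, it markedly diminishes recovery from albumin in 0.2 M NaOH at 80 °C. Hot base alone liberates sulfide. Heat equal protein masses in about 0.2 M trisodium phosphate for 45 minutes at 95 °C, in capped tubes already containing zinc acetate. Adding zinc afterwards wastes most of the signal. Assay the washed precipitates, and favour the powder closest to the starting material, using only measurements made without ascorbate.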